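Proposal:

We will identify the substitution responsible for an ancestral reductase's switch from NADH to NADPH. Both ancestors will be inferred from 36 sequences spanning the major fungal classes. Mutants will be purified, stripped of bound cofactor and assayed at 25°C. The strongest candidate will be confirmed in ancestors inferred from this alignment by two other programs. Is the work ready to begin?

Review:

Cofactor carried over from the cells is the obvious concern, but your purification deals with it.

I am less comfortable that every confirmation reprocesses the same data, because a distortion in those data will look reproducible. In optical scans of the eye, intact tissue can appear torn across several viewing planes, all of which inherit the instrument's sensitivity to polarization.

Your three programs are three views of 36 sequences. If sampled fungi evolved the same residue separately, all three may assign it to their common ancestor. It would still switch cofactor preference, and you would credit a change that came later.

Please establish timing before treating sufficiency as historical cause. Covering the classes is not enough, so add all usable homologs within them, particularly early-branching ones, plus close outgroups. Recompute the tree and the branch's substitutions, count each candidate's origins, and check that placement stabilizes as sampling grows. Then mutate the revised older ancestor, reserving the historical claim for a substitution that both belongs on the branch and produces the switch.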